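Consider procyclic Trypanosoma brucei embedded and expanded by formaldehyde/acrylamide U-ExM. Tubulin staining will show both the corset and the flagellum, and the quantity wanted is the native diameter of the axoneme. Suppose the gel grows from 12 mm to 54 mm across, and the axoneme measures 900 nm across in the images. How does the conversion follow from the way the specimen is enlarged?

Divide the imaged diameter by the gel factor. Swelling multiplies the gel's dimensions by G = 54/12 = 4.5. A structure that follows the gel grows from diameter d to D = Gd, so d = D/G.

That premise fails for lateral corset spacing in these cells, which exceeds the electron microscopy value times G by about a quarter. Here the quantity is axoneme diameter, which does follow the gel, regardless of why the corset differs. The equation applies directly, so report a native diameter of 900/4.5 = 200 nm.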